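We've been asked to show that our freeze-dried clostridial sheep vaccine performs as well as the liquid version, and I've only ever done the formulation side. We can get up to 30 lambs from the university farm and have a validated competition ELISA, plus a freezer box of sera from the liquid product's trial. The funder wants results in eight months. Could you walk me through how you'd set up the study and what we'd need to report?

Run a non-inferiority study with 15 lambs per formulation, vaccinated together. Use archived sera only as assay controls, since retesting them cannot separate a formulation effect from differences between groups of lambs. First agree the margin with the funder and check power using the old trial's variability, since 30 lambs may only support a twofold margin.

Start ethics approval now. Prescreen for maternal antibody, ideally using lambs over 12 weeks old, and randomize by titer and weight. Give two doses four to six weeks apart, bleeding before each and two and eight weeks after the second. Test blinded, covering each toxoid.

Report geometric mean titers, their ratio (freeze-dried over liquid) with its 95% confidence interval, responder rates, injection reactions and batch details. For a twofold margin, the lower limit must exceed 0.5. A nonsignificant difference alone proves nothing, and licensing may also require toxin neutralization data.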